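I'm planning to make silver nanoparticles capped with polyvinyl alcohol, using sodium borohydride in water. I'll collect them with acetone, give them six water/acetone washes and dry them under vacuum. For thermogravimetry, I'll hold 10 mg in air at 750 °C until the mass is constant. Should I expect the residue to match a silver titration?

Most people would worry about polymer char, but your hold in hot air takes care of that. My concern is that you are naming a bulk quantity after one ingredient. Anything that follows the product through purification and registers in the measurement gets counted too. Microbiologists meet this when they quantify bacterial magnetic particles by total iron: unbroken cells follow the magnet through every wash and probably inflate the yield.

Your fellow traveller is sodium borate, formed from the borohydride. Water dissolves it, acetone brings it down again, and heating only dehydrates it. So expect the titration to come out lower, by an amount that depends on your batch.

Even after six washes, a constant residue is only an upper bound on silver. Dissolve weighed powder in nitric acid, titrate with thiocyanate, and use that value. If you want the salt gone, dialyse against water and titrate again.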